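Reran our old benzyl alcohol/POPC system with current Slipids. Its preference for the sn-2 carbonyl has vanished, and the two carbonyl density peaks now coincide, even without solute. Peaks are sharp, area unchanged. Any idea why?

I'd suspect the Slipids version first. The sn-2 carbonyl normally sits slightly nearer the water than sn-1. The 2020 update improves POPC's headgroup and glycerol order but distorts the top of sn-1, putting both esters at the same depth without changing the area. That could also erase your solute's preference.

To confirm, run pure POPC for 200 ns with each clean release, using identical coordinates and settings. Check whether sn-1 lies deeper beyond the block-averaged error, and compare each hydrogen's order parameter with NMR. With the update, expect spurious splitting (above 0.02) between the two hydrogens at sn-1 C2 and C3.

If so, use the original parameters for carbonyl contacts, accepting poorer headgroup and glycerol order. The expected ester offset rests on structural reasoning and doesn't prove the preference is real, so run benzyl alcohol with both and report any force field dependence.

If the version doesn't explain it, check these:

1. The groups may be wrong. Put the old trajectory through your current analysis, using its own topology. If its peaks merge too, rebuild the groups from connectivity, confirming one carbonyl oxygen per lipid in each and no overlap. Curves that match even in their noise indicate duplicate selections.

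2. Files may be mixed or locally edited. Compare ester charges, atom types and dihedrals across your old files, current files and a fresh download.

3. The new coordinates may have incorrect glycerol geometry, perhaps from atom reordering. Check chirality and any atom name warnings from grompp, and rebuild if needed.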